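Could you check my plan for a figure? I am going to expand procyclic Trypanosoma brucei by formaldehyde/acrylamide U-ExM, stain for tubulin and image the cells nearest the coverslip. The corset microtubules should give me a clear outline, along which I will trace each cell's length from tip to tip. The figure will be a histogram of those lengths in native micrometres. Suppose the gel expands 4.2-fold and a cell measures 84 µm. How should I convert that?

Divide by the gel factor, as usual. That conversion goes wrong in these cells for the lateral spacing between corset microtubules, which comes out about a quarter wider than the electron microscopy value multiplied by the gel factor. Your figure, however, shows cell length, and the corset only supplies the outline. Cell length follows the gel in this preparation, whatever the reason for the wider spacing. Divide every traced length by 4.2, enter your 84 µm cell as 20 µm, and plot the histogram in native units.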